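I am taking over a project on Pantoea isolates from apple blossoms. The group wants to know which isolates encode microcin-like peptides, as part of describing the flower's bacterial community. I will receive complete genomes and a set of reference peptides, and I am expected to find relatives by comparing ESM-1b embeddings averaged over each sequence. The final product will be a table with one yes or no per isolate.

The "no" entries need the most care. In E. coli genomes, cosine ranking of these embeddings can miss a microcin with any other microcin as the query, and Manhattan or Euclidean ranking usually recovers it. Labs have had mixed results, and the advantage is not established in Pantoea, so I will let known genes choose my metric.

I need whole genomes from this genus with confirmed family members. From those I will extract six-frame ORFs of 30–150 residues, embed and average them, and skip normalization, which would make Euclidean ranking duplicate cosine. Using several queries and discarding self-matches, I will record each known member's position under Σ|qᵢ − xᵢ|, √Σ(qᵢ − xᵢ)² and 1 − cosine similarity, smallest first.

Should cosine be the only one to miss the top five, I will drop it. Should it match the others, I can use it. If all three miss, I will troubleshoot the ORFs and embeddings and leave the negatives undecided. With a passing metric, I will screen the blossom isolates and write "not detected" where no plausible candidate appears.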